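A hasty reader, seeing that two variables best explain the groupings in a set of neural responses, concludes that the neurons encode only two. There may be more. Correlated variables probably merge their groups, and the scoring method also penalises additional variables.

At unusually excitable fly synapses, a large spontaneous signal likewise looks like one large vesicle of transmitter, although it probably reflects several ordinary ones released together. Both interpretations mistake a composite for a single thing, and so misidentify what is present.

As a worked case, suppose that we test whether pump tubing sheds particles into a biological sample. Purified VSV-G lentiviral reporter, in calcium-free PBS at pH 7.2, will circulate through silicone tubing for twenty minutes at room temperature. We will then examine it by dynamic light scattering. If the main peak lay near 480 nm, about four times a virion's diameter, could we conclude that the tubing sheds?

The peak stands where the oversized synaptic signal stood. It could be a new kind of object, or several familiar ones moving together. Ignoring the second possibility would overstate contamination and might condemn sound tubing.

The conclusion is unsupported, because this vector forms 400-500 nm clusters unaided when serum protein is scarce relative to virus. Envelope glycans are probably responsible. Measure unpumped vector and pumped buffer, with identical instrument settings. Next, titrate serum up to 10% into the pumped vector at several dilutions, below pH 7.4. Virion clusters should disperse. Since serum's scattering can mask a surviving peak, also test whether anti-VSV-G magnetic beads remove the large particles. Blame the tubing only for material that appears with pumping and fails these tests for virus.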